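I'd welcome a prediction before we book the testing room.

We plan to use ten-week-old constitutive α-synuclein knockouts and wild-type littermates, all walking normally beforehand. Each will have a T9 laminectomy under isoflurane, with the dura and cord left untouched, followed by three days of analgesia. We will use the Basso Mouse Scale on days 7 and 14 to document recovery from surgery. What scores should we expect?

Your design resembles ones in which a mutation removes the sign of success while the thing being assessed is intact. Certain mutant worms, for reasons unknown, lack a standard meiotic marker even though their germ cells enter meiosis. After a spinal contusion, your knockouts can score about two points below controls despite having more surviving axons, and it takes scoring before and after a D1/D5 agonist to test for weak drive.

That deficit needs a damaged cord, however, probably because injury makes stepping lean more heavily on dopamine. You are removing bone and leaving the cord alone, so nothing will expose the weakness. Expect both genotypes to score at or near the maximum of 9, and go ahead with ordinary scoring on both days.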